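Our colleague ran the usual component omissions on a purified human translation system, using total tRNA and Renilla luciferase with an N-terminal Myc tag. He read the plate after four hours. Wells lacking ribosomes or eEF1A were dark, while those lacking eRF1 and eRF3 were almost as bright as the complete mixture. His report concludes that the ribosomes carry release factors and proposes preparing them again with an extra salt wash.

The report assumes that ribosomes lacking release factors stay parked at the stop and trap the enzyme. Over four hours they may instead accept a mismatched tRNA and translate onward, yielding active luciferase with a tail. Bright wells therefore do not establish contamination.

Before repurifying anything, he should run the leftovers on an anti-Myc blot, using the eEF1A omission as the blank. The distances to the next in-frame stop and the transcript end predict the possible tails, at 0.11 kDa for every codon, and the gel must separate those sizes. He should also treat part of each sample with RNase A to exclude peptidyl-tRNA. Slower bands that withstand digestion and appear only without eRF1 and eRF3 would show that proper termination needs the added factors, even if some normal product remains.

Contamination has its own test. He should probe one reaction's worth of each cell-derived component for both factors, against standards diluted to about one fiftieth of the working dose.

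Experience with this readthrough varies between labs, so he should let his own blots decide and confirm any shift with a second protein.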